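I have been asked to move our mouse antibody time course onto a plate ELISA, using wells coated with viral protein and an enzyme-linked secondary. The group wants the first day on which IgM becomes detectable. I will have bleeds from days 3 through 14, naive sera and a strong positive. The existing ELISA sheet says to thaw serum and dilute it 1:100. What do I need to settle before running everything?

My answer depends on the weakest samples, so serum preparation comes first. In pooled C57BL/6 sera on Luminex beads with one viral antigen, active complement lowers signals roughly two- to tenfold at 1:20. Weak IgM disappears while strong sera stay positive, and dilution rescues abundant IgG without rescuing that IgM. If my ELISA behaves similarly, I would date the onset too late, and my positive control would give no warning.

That effect isn't established for ELISA, and results vary among labs, so I will check directly. I will split early bleeds and naive sera, heat one portion once at 56°C for 30 minutes, and dilute it 1:20. The other portion will stay unheated at 1:100. Both go on one plate, each with an IgM cutoff from its own negatives, since an unheated cutoff could give false positives in heated serum.

If the heated early bleeds stand further clear of their negatives, our sheet is costing sensitivity, and I will switch the full time course to heated serum at 1:20.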